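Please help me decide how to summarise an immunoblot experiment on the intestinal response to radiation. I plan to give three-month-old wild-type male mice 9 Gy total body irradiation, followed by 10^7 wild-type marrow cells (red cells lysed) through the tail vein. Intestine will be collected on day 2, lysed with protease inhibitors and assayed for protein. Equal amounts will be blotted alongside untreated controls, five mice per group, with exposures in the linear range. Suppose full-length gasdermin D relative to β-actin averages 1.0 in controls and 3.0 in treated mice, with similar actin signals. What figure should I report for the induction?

The calculation is 3.0 divided by 1.0, and with equal protein loading, similar actin signals and linear exposures, that ratio should reflect a real difference in abundance. The remaining question is what produced it.

The injected marrow contains gasdermin D and is absent from the controls, so it could in principle add signal. However, 10^7 marrow cells hold roughly 0.5 mg of protein, against roughly 100 mg in the intestine. Most lodge in marrow, spleen, liver and lung, and two days allows little expansion. Even if a generous 5% reached the gut, they would supply about 0.025% of its protein. To triple the signal, they would need thousands of times more gasdermin D per milligram than intestine, which already expresses it well. This explanation can be dismissed.

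Radiation also changes the cell mixture through crypt loss and inflammation. At day 2, however, the villi are largely still present, and selective loss of gasdermin-poor cells would have to remove about two-thirds of tissue protein to triple the signal alone. Such shifts may contribute modestly, but the tissue-level measurement remains valid.

The figure to report is a 3.0-fold increase in intestinal full-length gasdermin D, normalised to β-actin, two days after 9 Gy total body irradiation with marrow transfer, relative to untreated controls (five mice per group, with the spread shown). No correction for donor cells is needed. The figure describes protein abundance, since activation would be assessed from the cleaved N-terminal fragment.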